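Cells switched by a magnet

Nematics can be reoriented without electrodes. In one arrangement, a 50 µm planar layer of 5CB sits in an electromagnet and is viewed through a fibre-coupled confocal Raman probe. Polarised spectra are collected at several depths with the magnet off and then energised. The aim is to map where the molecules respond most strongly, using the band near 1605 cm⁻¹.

Most people would begin by plotting that band's off/on ratio against depth. Yet magnetic reorientation changes the refractive index seen by the light just as electrical switching does. The focal volume changes with it, and the depth trend may be largely optical.

Instead, divide the band by the polarisation-insensitive 625 cm⁻¹ band within each spectrum, then divide the magnet-off result by the magnet-on result. Both bands share one focus, so its effect cancels. Check on an aligned, untwisted sample that your probe's reference signal is independent of polarisation, and map only the corrected ratios.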